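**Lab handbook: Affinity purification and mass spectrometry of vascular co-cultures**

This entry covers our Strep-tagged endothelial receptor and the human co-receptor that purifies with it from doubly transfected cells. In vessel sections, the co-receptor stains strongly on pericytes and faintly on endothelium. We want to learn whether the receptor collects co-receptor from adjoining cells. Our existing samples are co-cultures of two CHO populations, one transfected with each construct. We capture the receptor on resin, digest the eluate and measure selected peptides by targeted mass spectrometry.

The faint endothelial staining matters, because it suggests that the receptor normally shares its membrane with some co-receptor. It may need that copy before it can hold one from another cell. Our existing samples omit it, so they could be consistently negative however sensitive the instrument is.

1. Check the host line for endogenous co-receptor, since this determines whether the receptor cells really lack it.
2. Use mouse co-receptor in the receptor cells and human co-receptor in the neighbours. Select peptides that distinguish the human protein from both mouse and hamster, because shared peptides cannot reveal the cell of origin. Never transfect the human version into receptor cells.
3. Prepare the decisive mix, which pairs cells expressing receptor plus mouse co-receptor with cells expressing human co-receptor. This restores the missing component. Run the original mix alongside it at comparable receptor and human co-receptor levels.
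4. Make two variants of the decisive mix. Omit the receptor to measure sticking to the resin, and replace human co-receptor with empty vector to reveal signal wrongly assigned to human peptides.
5. Combine the populations about 24 hours after transfection and culture them for 48 hours so that contacts form.
6. Also grow and lyse the two decisive populations separately, then pool their lysates. This measures association after lysis.
7. Measure all three proteins in inputs and eluates. Divide the eluted human-specific signal by recovered receptor to allow for differences in capture. Require a ratio above the empty-vector and pooled-lysate controls, with a clean no-receptor sample.

Signal only in the decisive mix supports a complex between cells that needs co-receptor beside the receptor. Signal in both mixes makes the addition unnecessary. If both are negative, record association as undetected under these conditions.

Evidence for this requirement is thin, so let the paired mixes decide for our proteins. A positive establishes neither direct binding nor a role in vessels.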